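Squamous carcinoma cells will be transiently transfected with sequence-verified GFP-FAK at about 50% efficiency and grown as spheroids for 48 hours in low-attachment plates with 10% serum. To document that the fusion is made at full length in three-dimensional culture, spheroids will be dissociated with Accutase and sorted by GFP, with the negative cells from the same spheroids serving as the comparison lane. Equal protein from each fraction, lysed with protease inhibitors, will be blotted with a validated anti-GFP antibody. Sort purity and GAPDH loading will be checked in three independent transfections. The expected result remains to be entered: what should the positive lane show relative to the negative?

FAK is about 125 kDa and GFP adds about 27 kDa, placing the intact fusion near 150 to 155 kDa. Endogenous FAK will be invisible to anti-GFP. The issue is whether anything between spheroid and gel would substantially alter that pattern.

Accutase is a mixture of proteolytic and collagenolytic enzymes, so it could damage a protein exposed at the cell surface. FAK, however, lies on the cytoplasmic side of adhesions, where an intact membrane protects both it and the tag. Washing and sorting dilute the enzymes extensively before lysis, and inhibitors cover the remainder. Direct digestion is therefore unlikely.

The cells' own proteases have better access, since calpains and caspases can cleave FAK during adhesion turnover and detachment-induced death. Yet carcinoma cells in spheroids retain cell contacts, and 10% serum supplies survival factors and matrix proteins. Forty-eight hours gives limited time for a dying core to develop, and routine scatter gating removes much of the dead material. Minor fragments are possible, but there is little reason for them to replace the full-length species, whose presence is all that the experiment must document.

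The negative fraction consists of cells that encountered the transfection mixture and fell below a fluorescence gate, so it may include weak expressers and a few missorted cells. These could give a faint band at the same position on long exposure. With roughly half the cells transfected, both fractions should be plentiful, and the planned purity check will account for carryover. Plasmid dilution over two days should be too slight to blur the comparison, while sequence verification makes a construct encoding GFP alone improbable.

The expected result is a dominant anti-GFP band at approximately 150 to 155 kDa in the positive lane, absent or much weaker in the negative lane, with comparable GAPDH, in all three transfections. This outcome is very likely, and the experiment can proceed as designed.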